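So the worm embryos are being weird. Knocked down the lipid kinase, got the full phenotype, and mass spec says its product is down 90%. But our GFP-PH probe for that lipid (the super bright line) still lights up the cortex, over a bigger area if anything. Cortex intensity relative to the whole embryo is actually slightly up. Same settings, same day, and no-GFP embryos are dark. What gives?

My best bet is that the bright probe isn't reporting that lipid's level faithfully. The phenotype and mass spec agree, so I'd trust the knockdown.

- The probe may be binding something else. Many PH domains also recognize related lipids or cortical proteins, and the kinase's substrate may have accumulated, which would fit the wider domain. Check its level in your mass spec, and try an unrelated sensor and a lipid-binding mutant. A mutant that stays cortical points away from lipid binding.

- The cortex may have changed. Extra folds or an expanded polarity domain can increase signal, and a larger bright area can itself raise your ratio. Compare line scans against a general membrane marker, using background-subtracted cortex over nearby cytoplasm.

- The probe may be protecting a residual pool. Abundant PH domain can shield lipid from turnover, which matters especially if the mass spec came from another strain. If it came from whole worms, embryos may also be less depleted.

I'd first repeat the knockdown in a dim, ideally single-copy line with a red membrane marker. If the cortical signal now drops, expression was the problem. If both markers rise together, it's membrane geometry. If only the probe persists, switch sensors or try antibody staining, and rely on embryo mass spec for the amount.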